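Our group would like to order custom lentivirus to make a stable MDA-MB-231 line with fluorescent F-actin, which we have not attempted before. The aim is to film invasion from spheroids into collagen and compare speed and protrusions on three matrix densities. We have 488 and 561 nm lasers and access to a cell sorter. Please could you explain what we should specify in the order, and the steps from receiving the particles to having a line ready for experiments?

I'd order Lifeact-mScarlet for your 561 nm laser, leaving 488 nm free for a second marker. Check for ready-made particles first, as they are usually cheaper. Specify:

- A third-generation, self-inactivating, VSV-G pseudotyped vector.
- An EF1α or PGK promoter, since CMV can become silenced.
- Puromycin resistance.
- About 100 µl at a functional titre of at least 10^8 TU/ml, in small aliquots.

Arrange biosafety approval, normally at level 2, before delivery. Then allow four to six weeks:

- Store the particles at −80°C and avoid refreezing.
- Transduce mycoplasma-free cells at 30 to 50% confluence with 8 µg/ml polybrene, trying MOIs of 0.3, 1 and 3. Change the medium next day.
- At 72 hours, keep a well with about 30% positive cells, which favours single integrations.
- Select in puromycin, typically 1 to 2 µg/ml, until untransduced controls die.
- Sort a pool with low to moderate fluorescence, because excess Lifeact alters protrusions and single clones vary.
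- Expand and freeze early stocks.

Before comparing densities, check that growth and invasion match the parental cells and that protrusions are visible deep in collagen. If Lifeact disturbs them, F-tractin is a good alternative.

MDA-MB-231 cells form loose spheroids, so practise while waiting. Spinning them down in round-bottomed, low-attachment wells with about 2.5% Matrigel helps them compact.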